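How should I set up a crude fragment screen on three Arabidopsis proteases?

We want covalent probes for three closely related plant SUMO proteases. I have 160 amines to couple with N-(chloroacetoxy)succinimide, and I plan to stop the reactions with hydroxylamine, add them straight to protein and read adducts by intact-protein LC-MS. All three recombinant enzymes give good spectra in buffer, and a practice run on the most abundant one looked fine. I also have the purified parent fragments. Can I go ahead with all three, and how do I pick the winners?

Best answer: First find out whether the other two enzymes tolerate hydroxylamine. It removes leftover ester, which could acylate your protein, but it also follows the products into the assay and can wipe out a target's MS signal. Close homologues can differ, so your practice run covers only one enzyme.

1. Incubate each protease under the full assay conditions below with DMSO, hydroxylamine alone, a quenched amine-free reaction and an unquenched amine-free reaction. Compare absolute protein intensity as well as mass and adducts. Each chloroacetylation adds about 76 Da.

2. Keep the quench wherever the signal survives. Where hydroxylamine depresses it, go unquenched, provided that blank leaves the protein mostly unmodified. If neither works, use less ester or purify the products.

3. Combine 20 µL of 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine. Include DMSO-only and reagent-only wells. Check conversion by LC-MS after an hour.

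4. For tolerant enzymes, quench a separate aliquot just before use at the concentration you tested. Leave the rest untreated for sensitive enzymes.

5. Dilute the nominally 5 mM products to 50 µM with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. Measure after 24 hours at 4 °C. Unquenched wells may carry up to 50–100 µM ester, and the reagent-only wells show how much background it causes.

6. Pick compounds whose expected single adduct exceeds labelling by the purified parent at 50 µM. Discard any that label more than once. Rank within each enzyme and quench condition, since quenched and unquenched percentages cannot establish selectivity.

7. Retest purified hits, then assess selectivity separately, for example by competitive profiling in lysate. Stronger labelling may just reflect reactivity or lipophilicity.

Protein destabilisation is the suspected cause of the signal loss, but neither the mechanism nor a safe hydroxylamine level is established. Repeat step 1 if you change construct or buffer.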